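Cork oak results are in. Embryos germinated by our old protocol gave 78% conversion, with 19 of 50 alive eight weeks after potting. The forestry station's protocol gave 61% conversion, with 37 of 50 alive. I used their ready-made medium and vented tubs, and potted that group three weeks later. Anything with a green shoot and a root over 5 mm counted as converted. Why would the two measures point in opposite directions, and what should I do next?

Your conversion score probably counts plantlets too weak to survive potting, since a green shoot and a 5 mm root say little about water uptake or control of water loss. Assuming you potted representative plantlets, the station's protocol gives about 45 survivors per 100 embryos against your 30, so I would provisionally adopt it.

The survival gap is too large to dismiss as chance, but three explanations are mixed together.

- Venting is my best bet, because it improves cuticle and stomatal function, while drier conditions may stop marginal embryos converting.
- Their medium may produce fewer but better rooted plants. Ask for the recipe and compare salts, hormones and sugar, including which sugar, since in some species that changes root quality and later survival.
- Later potting may have meant older plants or kinder greenhouse weather.

Next, test both media in both vessel types, using one embryo batch and about 60 embryos per combination across at least five vessels. Start them together, pot them on the same day and intermix them on the bench. If embryos allow, start an extra old-protocol group three weeks earlier to test age. Should the gap vanish throughout, suspect the weather.

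Judge by plants alive with new growth at eight weeks per starting embryo. Photograph each numbered plantlet against a ruler at potting, noting root thickness and branching, so you can see which features predict survival and tighten your definition of conversion, probably to include expanded true leaves and an actively growing root.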